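A protein chemist naturally assumes that a good yield means successful synthesis. Yet some bacteria engineered to insert phosphoserine substitute an ordinary amino acid when insertion fails. Grown dense and cool, they make abundant protein that mostly lacks phosphate. More generally, conditions chosen to maximise an output may favour an unintended source of it.

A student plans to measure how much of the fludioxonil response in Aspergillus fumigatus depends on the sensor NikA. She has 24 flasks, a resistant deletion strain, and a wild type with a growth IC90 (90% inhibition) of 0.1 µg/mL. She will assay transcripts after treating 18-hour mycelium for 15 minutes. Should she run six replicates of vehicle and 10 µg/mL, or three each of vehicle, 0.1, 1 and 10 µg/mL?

Her measurement, like yield, adds together every source of the output, so losing one source can be concealed by another. Signaling through NikA corresponds to correct insertion, and induction without it to substitution. At 10 µg/mL the mutant partly responds, and six replicates would merely give a precise underestimate of the sensor's importance.

The chemist can test the product for phosphate, but a transcript carries no mark of its origin, and this bypass has no known mechanism. The routes must be separated by dose. NikA is required at 1 and 10 times the IC90 and partly dispensable at 100 times. She should choose the series, compare each strain with its vehicle control, and estimate dependence at the lowest doses that clearly induce wild type, stating the range over which it holds.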